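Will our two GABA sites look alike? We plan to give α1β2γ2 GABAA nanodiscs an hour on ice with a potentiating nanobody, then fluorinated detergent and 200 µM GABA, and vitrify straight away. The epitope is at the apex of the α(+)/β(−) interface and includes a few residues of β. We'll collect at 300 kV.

During that hour, something that promotes closure is acting on unoccupied sites. Any pocket that must be open to load may then load slowly, even with plenty of ligand around.

Those few β residues apparently provide enough leverage to tilt the subunit and bring down loop C on its opposite side. The other β escapes this. Your sites may well have matching backbones, then, but probably only the uncontacted one will show clear GABA. Modelling both as filled would overcount by a whole site.

Expect, tentatively, that adding this potentiator first leaves the contacted subunit's pocket closed and empty, remote though the epitope is. The evidence is limited, and absent density can hide low occupancy. Compare the pockets at one contour in a map refined without symmetry, making sure both are well resolved. If you want both filled, incubate with the 200 µM GABA before starting the hour with nanobody.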